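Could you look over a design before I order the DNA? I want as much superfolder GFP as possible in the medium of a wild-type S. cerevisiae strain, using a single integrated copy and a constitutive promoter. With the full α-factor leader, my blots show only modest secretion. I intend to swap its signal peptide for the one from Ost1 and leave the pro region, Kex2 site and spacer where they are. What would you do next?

Delete those three elements too, and put GFP immediately after Ost1's cleavage site. The pro region mostly helps this GFP enter the endoplasmic reticulum after translation, whereas Ost1 feeds it in during translation. Your hybrid would exit that compartment sooner, and would suit Pichia, but in your strain expect lower secretion and greater vacuolar loss through Vps10.

Results elsewhere are inconsistent, and even another fluorescent protein could reverse the order. Build your hybrid as a comparator, then blot cells and medium from all three designs, checking quantity and processed size.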